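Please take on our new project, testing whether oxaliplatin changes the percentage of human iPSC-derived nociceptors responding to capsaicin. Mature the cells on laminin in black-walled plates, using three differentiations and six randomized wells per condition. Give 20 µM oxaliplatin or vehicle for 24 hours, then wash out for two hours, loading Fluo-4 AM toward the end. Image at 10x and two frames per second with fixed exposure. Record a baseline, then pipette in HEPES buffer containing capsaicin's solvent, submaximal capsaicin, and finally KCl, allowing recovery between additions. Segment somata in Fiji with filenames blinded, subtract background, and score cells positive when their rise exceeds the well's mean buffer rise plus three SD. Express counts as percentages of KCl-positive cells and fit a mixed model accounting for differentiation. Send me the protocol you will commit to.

A change in the percentage of responders is interpretable only if a positive call means the same thing in both conditions. Here each well sets its own cutoff from its response to buffer, which assumes that oxaliplatin leaves that response alone.

That assumption is doubtful. Pipetting produces shear and, unless temperatures match, a brief thermal stimulus. Nociceptors can respond to both, and oxaliplatin characteristically causes mechanical and cold hypersensitivity. Even a few stronger buffer responses would raise the well's mean and particularly its standard deviation. Identical capsaicin responses could then pass in vehicle wells and fail in treated wells, creating an apparent decrease or concealing sensitization. Submaximal capsaicin makes this more likely because many responses may lie near the cutoff. Healthy KCl responses would not expose the error.

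Toxicity could also change which cells enter the denominator. However, KCl identifies the cells that remain excitable, and the endpoint explicitly concerns that population. Capsaicin could blunt the later KCl response, but a submaximal dose and recovery intervals limit this risk. Washout makes direct drug interference with Fluo-4 unlikely, while two frames per second at 10x is adequate for somatic calcium signals. None of these warrants a change.

The committed protocol retains the three differentiations, six randomized wells per condition, 24 hours of 20 µM oxaliplatin or vehicle, two-hour washout with dye loading, and imaging through buffer, capsaicin and KCl. The single change is to replace the well-specific cutoff with one fixed threshold for fractional fluorescence rise, set above the unstimulated baseline noise pooled across conditions and measured from the level just before each addition. Buffer responses are scored separately against that same threshold, so that sensitivity to pipetting is visible beside the capsaicin result. Percentages of KCl-positive cells then enter the planned mixed model. It is uncertain whether these cultures will develop stronger buffer responses, but the risk is credible enough to justify this change with reasonable confidence.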